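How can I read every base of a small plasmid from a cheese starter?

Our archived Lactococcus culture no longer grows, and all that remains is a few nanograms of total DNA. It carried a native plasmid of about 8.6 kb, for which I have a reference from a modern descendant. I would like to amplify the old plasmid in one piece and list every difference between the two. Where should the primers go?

Most people would try back-to-back primers pointing outward. That amplifies the plasmid, but overwrites about 50 bases with oligo sequence, hiding any differences there.

Point them toward each other instead, in unique sequence, with their 5′ ends about 130 bp apart, and use PrimeSTAR GXL. You might expect the tiny amplicon to take over, but this enzyme also makes a product running all the way around, nearly as efficiently as with outward primers. Yours would be about 8.73 kb, with an internal copy of each binding site.

After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, extending longer if the yield is poor. Purify the upper band from a 0.7% gel, sequence it, assemble it and merge the duplicated ends. Trim the terminal primers, and call each binding site from reads continuing past that primer's 5′ end.

Recovery of variants under the primers is inferred from the geometry and remains untested, so check mixed calls there with a separate flanking PCR.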